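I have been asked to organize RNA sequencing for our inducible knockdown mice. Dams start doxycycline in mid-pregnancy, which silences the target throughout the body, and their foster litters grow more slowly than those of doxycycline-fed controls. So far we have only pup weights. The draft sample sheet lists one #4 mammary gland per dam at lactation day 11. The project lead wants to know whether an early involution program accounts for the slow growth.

A pup's weight is built from milk supplied by five pairs of glands, whereas a sequencing library comes from whichever piece I put in the tube. Those pairs develop under different signals and can regress separately. Thoracic #3 can be well into involution while #4 shows normal markers, and no depth of sequencing in #4 would reveal it. My main change is therefore to give every dam two libraries, one from each position.

1. I will keep litter sizes equal and record deaths and teat use. At dissection I will photograph all five pairs in place.
2. I will remove and weigh #3 and #4, plus any odd-looking gland and its control equivalent. Nothing gets pooled, swapped or rejected for being small or unsuckled.
3. I will fix the left glands and snap-freeze the right, splitting each gland between treatments if the sides differ. Before freezing, I will clear muscle from #3 and the lymph node from #4, since their RNA would distort the comparison.
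4. I will balance positions and genotypes across library batches. Transcripts do not measure phosphorylation, so both fixed glands also need pSTAT3, pSTAT5, cleaved caspase-3 and β-casein staining, with counts of alveoli and nuclei per area.
5. I will test knockdown against control within each position, with dams as replicates. A regional claim needs a genotype-by-position interaction that accounts for pairing within dams.
6. I will diagnose involution where lost alveoli coincide with increased pSTAT3 and cell death and decreased pSTAT5. Abundant casein will not prove that milk was delivered.
7. If #3 is affected, I will check for abandoned teats, then examine #3 in virgin and late-pregnant females to see whether it developed properly.

The evidence for this regional split is narrow and its mechanism is unknown, so I won't presume that #3 is the weak site. If both positions look normal, I will turn to milk composition, ejection and maternal care.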